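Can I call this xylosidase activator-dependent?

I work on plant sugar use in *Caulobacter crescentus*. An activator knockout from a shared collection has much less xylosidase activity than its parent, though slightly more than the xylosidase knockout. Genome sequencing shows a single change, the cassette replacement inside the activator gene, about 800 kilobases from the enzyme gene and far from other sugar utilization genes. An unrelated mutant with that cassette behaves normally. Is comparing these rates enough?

Rates like yours combine the target enzyme's activity with background from other enzymes, and removing an activator lowers the first part by reducing expression. A collection mutant can mimic that effect if its deletion runs into a neighboring target's coding sequence or promoter. Your sequencing places the only change 800 kilobases away, so that explanation is excluded and the standard comparison is appropriate.

Use initial rates normalized to protein, from cultures grown under the same conditions. Calculate (parent − activator knockout) / (parent − xylosidase knockout) for each independent experiment, and report the mean with its uncertainty. The calculation assumes that other enzymes contribute equally in all three strains. Your unrelated mutant already addresses the marker.

If the small excess over the xylosidase knockout is reproducible, it is consistent with some expression continuing without the activator. You can call the activity largely activator-dependent under your conditions, although this does not establish direct binding to the promoter. There is no need to construct another deletion.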